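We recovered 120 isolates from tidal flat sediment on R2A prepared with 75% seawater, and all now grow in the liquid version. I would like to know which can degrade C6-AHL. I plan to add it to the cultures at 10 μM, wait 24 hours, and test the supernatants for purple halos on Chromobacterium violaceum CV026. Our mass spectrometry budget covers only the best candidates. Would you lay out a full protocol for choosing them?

The detail that matters is that your AHL would spend a day in seawater R2A. That medium can abolish the CV026 response to 10 μM C6-AHL without any bacteria, potentially leaving you with 120 indistinguishable candidates. Whether alkalinity or biosensor interference is responsible is unknown, so buffering may not suffice. Grow the isolates in R2A, then move the cells into phosphate-buffered saline (PBS) before they meet the AHL.

Begin by taking AHL in cell-free PBS through the incubation and plating described below. Proceed once it gives a strong halo. Include sterile R2A with AHL too, since you can skip the transfer only if your medium also preserves a strong halo for the full period.

Grow each isolate for about a day, until turbid. Spin 0.5 mL for 5 minutes at 7,000 × g, draw off all the medium, and rinse once in PBS. Resuspend in 0.5 mL of 1× PBS with 10 μM C6-AHL (2 μg/mL). Shake at about 150 rpm and 30°C overnight, up to 24 hours, together with cell-free PBS tubes with and without AHL. Make sure the final pH is under 7.5, as alkaline conditions inactivate the signal.

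Overlay LB agar with 5 mL of 0.7% soft agar seeded 1:100 with overnight CV026, and cut 6 mm wells. Spin out the cells, load equal volumes of supernatant, and read after 24 hours at 30°C. Accept weakened or missing halos only if the incubated AHL control is plainly purple. Suspect an artifact if almost everything scores.

Repeat candidates using cells heated to 100°C for 15 minutes. If the halo still disappears, consider adsorption or heat-stable activity. Then submit ethyl acetate extracts for liquid chromatography with mass spectrometry. Percent loss is 100 × (1 − sample signal / incubated control signal).

You may miss isolates that secrete their enzymes or need more salt. Give any saltier buffer the same cell-free test first.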